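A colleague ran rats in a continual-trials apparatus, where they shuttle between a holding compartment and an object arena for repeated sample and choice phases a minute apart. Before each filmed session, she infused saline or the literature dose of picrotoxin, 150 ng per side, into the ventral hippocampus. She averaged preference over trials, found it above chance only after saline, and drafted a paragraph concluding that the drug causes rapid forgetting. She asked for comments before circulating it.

The customary approach is to accept a published dose as subconvulsive and treat lost preference as lost memory, but this leaves the two leading explanations untested. Ventral picrotoxin at this dose can elicit seizure signs in most rats, without aversive stress, and can reduce sample exploration. Signs appear within 5–30 minutes, so averaging across her session could conceal their influence.

Her priority is to review every recording for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture, noting the trial concerned. A clean video cannot exclude nonconvulsive seizures, which require electrophysiology.

Before rescoring, she should write down exclusions covering convulsions and less than 5 seconds of exploration in either phase. Shaking rats can pass both rules, so she must tabulate signs for all infused animals and check whether the deficit follows them.

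She should also compare sampling and line crossings across treatments. Thirty seconds of sampling is only a rough benchmark, and unequal exposure matters even above it.

Separate tests against chance do not establish a treatment effect. She needs a direct comparison of (novel − familiar)/(novel + familiar), followed by the treatment-by-object interaction on raw times and a test for each object. Forgetting predicts more attention to the familiar object. Less attention to the novel one might instead mean altered salience.

Her next cohort needs a dose pilot with uninterrupted observation, and she should not presume that 100 ng is clean. It also needs counterbalanced muscimol, bearing in mind that 500 ng ventrally can have nonspecific effects. Short intervals do not guarantee hippocampal independence, as dorsal inactivation can impair performance at one minute. If only disinhibition impairs performance, connected regions may be responsible.

Laboratories report mixed outcomes, and a causal role for seizures is unproven, so her own checks are essential. Unless the effect survives them, she should write "impaired novelty preference" and name the confounds.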